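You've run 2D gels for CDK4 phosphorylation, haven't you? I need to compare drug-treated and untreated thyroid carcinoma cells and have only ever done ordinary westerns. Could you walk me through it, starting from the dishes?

I haven't run gels myself, but the established approach is to immunoprecipitate CDK4, separate its forms by charge and then size, and blot normally. Thr172 phosphorylation shifts CDK4 toward the acidic end.

1. Grow one 10 cm dish per condition to about 70% confluence, treating with drug or vehicle.
2. Rinse with cold PBS and scrape into 1 mL of 0.5% NP-40 lysis buffer with protease and phosphatase inhibitors. Clarify and save some input.
3. Immunoprecipitate 0.5 to 1 mg protein with 2 µg CDK4 antibody. Finish with a low-salt wash, since salt spoils focusing.
4. Elute at room temperature in 125 µL of 7 M urea, 2 M thiourea, 2% CHAPS, 20 mM DTT and 0.5% ampholytes. Never boil, as heated urea creates false spots.
5. Rehydrate a 7 cm pH 3–10 IPG strip in the eluate overnight under oil.
6. Focus at 20°C, ramping to 4,000 V for about 10,000 volt-hours, limited to 50 µA per strip.
7. Equilibrate in SDS/urea buffer with 1% DTT, then 2.5% iodoacetamide, for 15 minutes each.
8. Seal onto a 12% gel with agarose, run, transfer and probe for CDK4.

Compare the phosphorylated fraction of total CDK4 across three experiments. Practice on untreated cells first, identifying the spot by its loss with lambda phosphatase. If spots crowd together, use pH 5–8 strips.

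If your drug is palbociclib, judge inhibition by phospho-Rb relative to total Rb in the input, since Thr172 phosphorylation can persist in cyclin D-bound CDK4 overall even while falling in the p21-bound pool.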